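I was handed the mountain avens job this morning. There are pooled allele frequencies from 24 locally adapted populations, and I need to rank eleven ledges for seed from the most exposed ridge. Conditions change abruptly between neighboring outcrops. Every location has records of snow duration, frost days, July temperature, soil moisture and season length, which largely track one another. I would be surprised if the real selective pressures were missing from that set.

My instinct is to put everything in one latent factor mixed model, but 24 populations won't separate snow from frost. The coefficients could be so noisy that simple environmental distance would serve me better. I'd rather accept some double-counting.

So I'll fit five models, one per standardized variable, and stack their effects as columns of B. Each ledge gets the geometric offset dᵀBᵀBd/L, with d its scaled difference from the ridge and L the SNP count. The smallest ranks first. Only simulations back this choice, so I'll recheck the order with each population removed.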